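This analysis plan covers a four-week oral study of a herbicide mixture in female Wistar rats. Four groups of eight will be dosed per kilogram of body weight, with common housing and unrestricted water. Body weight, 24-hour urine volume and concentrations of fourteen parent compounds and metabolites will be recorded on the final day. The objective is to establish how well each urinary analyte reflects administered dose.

Concentration will be the primary measure, and amount excreted will replace it only where an analyte shows a convincing gain. This design probably limits dilution already, while volume introduces collection error, so routine conversion could weaken most of the panel. Even polar metabolites may lose fit or improve by only hundredths in R². Because support for that expectation is limited, every analyte will be tested.

We will first examine volume by dose group, since a treatment effect would make conversion change the signal. Amount will be calculated as concentration times volume, and also per kilogram if weights differ.

For detected values, log concentration and log volume will be centred on their group means. Regressing the former on the latter must give a slope below −0.5 to indicate reduced log-scale scatter.

Both measures will be fitted against dose in the same animals. Resampling rats within groups 2,000 times will provide a 95% interval for the R² difference.

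Rank correlations and separation of neighbouring doses will be reported, with any flattening noted. Unexplained variance will not be attributed to dilution by default.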